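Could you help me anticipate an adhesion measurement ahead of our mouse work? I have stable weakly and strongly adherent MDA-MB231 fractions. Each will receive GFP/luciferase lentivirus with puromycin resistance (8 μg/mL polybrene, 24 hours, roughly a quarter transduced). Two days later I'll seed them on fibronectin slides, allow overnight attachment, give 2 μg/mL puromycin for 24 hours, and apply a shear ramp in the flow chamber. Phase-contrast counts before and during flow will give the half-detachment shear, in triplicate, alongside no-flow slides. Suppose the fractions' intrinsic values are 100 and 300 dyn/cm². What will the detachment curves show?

Both curves will probably drop early, giving half-detachment values below 100 and 300 dyn/cm² and an unreliable ratio between them.

The labels themselves are unlikely to erase a stable threefold difference, but the timing of selection matters. About three quarters of the cells lack resistance, and 24 hours of puromycin will leave many dying yet loosely attached. Phase contrast will count them, and they will leave at low shear, followed by a tail of healthy transduced cells detaching around their intrinsic values. No-flow slides won't expose this weakness.

Finish selection in flasks, allow a few days of recovery, then seed for the assay. Counting only GFP-positive cells would also largely fix it.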